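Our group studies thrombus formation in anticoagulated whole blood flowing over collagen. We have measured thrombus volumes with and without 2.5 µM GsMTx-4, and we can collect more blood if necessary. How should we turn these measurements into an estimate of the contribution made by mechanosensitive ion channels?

Your present comparison may overestimate it, because that concentration also weakens P2X1 calcium responses by around 40%, and P2X1 promotes thrombus growth in whole blood. Confirm that 1 µM NF449 fully blocks P2X1, then run each donor's blood with vehicle, GsMTx-4, NF449 alone (N), and both drugs (NG), keeping the solvent constant. Base your estimate on the last two volumes, using 100 × (1 − NG/N). Since neither sample has working P2X1, this gives the percentage of the remaining thrombus that GsMTx-4 inhibits independently of that receptor.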